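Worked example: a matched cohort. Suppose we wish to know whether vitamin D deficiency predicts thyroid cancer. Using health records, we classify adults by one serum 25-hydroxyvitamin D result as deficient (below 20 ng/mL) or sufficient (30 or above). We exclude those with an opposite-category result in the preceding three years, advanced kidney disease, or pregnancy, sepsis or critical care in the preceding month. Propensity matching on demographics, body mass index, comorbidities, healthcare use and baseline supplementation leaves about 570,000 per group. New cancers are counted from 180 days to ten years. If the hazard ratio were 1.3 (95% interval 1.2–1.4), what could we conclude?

Let's stand where a thyroid cell stands and ask what it experiences. It sees circulating 25-hydroxyvitamin D, which has a half-life of a few weeks and barely changes from minute to minute. Over months, its supply shifts with season, illness and supplements. Could our blood test have caught just a passing dip?

For some people it will have. But we have excluded major short-term disturbances and contradictory earlier results, and left a 10 ng/mL gap between the groups. The habits and physiology that set vitamin D levels also tend to persist. Some deficient people will be treated and some sufficient people will drift down, so we expect the groups to move closer while still differing on average. Even substantial convergence would generally weaken a real effect of sustained deficiency, and would not by itself create a ratio of 1.3. Our question is also whether the baseline result predicts cancer, which does not require it to stay fixed.

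Now suppose our cell already belongs to a small papillary tumour. It may sit quietly for years, well beyond our 180-day lag, and we count it only when someone looks. Could deficient people get more neck imaging? To explain everything, that would have to yield about 30% more diagnoses. Both groups were already having blood tests and are matched on healthcare use and comorbidities, which makes so large a difference less likely, although some contribution could remain. That limits claims about how tumours begin, while leaving the prediction of diagnoses intact.

We can conclude that, among comparable tested adults, a deficient result predicts a roughly 30% higher rate of thyroid cancer diagnosis over follow-up, with 20–40% compatible with the data. The absolute increase is small because the cancer is uncommon. We have not shown that deficiency causes it or that supplements would prevent it.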